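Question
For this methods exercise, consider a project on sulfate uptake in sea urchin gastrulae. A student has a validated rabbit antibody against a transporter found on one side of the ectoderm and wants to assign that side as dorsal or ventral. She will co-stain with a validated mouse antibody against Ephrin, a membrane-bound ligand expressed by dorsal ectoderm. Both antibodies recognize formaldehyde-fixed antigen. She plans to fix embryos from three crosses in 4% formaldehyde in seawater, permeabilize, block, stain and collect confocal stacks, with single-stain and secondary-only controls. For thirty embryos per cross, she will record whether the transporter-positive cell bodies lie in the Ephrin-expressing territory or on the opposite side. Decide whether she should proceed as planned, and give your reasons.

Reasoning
Her assignment depends on Ephrin still marking dorsal cells after processing, so the useful test is whether any step could move, erase or mimic that landmark.

Formaldehyde crosslinks proteins and can mask epitopes, but both antibodies are known to recognize fixed antigen. It also preserves fine membrane protrusions poorly, and permeabilization extracts lipid, which could matter for a membrane-bound ligand. If she were measuring how far Ephrin reaches along delicate cell extensions, that would be a serious risk. She is scoring cell bodies within a broad territory, however, and losing extensions would not transfer that territory to the opposite side. Seawater supplies a familiar ionic environment, and modest shrinkage would likewise leave the two sides distinguishable.

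Could Ephrin appear somewhere other than where it is made? A freely secreted ligand might, but this one is tethered, and a little shedding or uptake by neighbours is unlikely to outshine the expressing ectoderm. Antibodies can cluster membrane ligands on living cells, but hers are added after fixation.

The detection reagents could create false overlap through bleed-through or nonspecific binding. Her primaries come from different species, and the single-stain and secondary-only controls address those possibilities. Signal loss with depth could make the side nearest the objective look brighter in both channels, but these embryos are small and fairly transparent, and ninety of them will present varied orientations. The stacks also let her distinguish true overlap from opposite walls superimposed in a projection.

Finally, a ventral assignment might seem to rest on mere absence of staining. In fact, she will see a positive dorsal territory in the same embryo, with the transporter across from it, so a second marker would add little. Three crosses guard against an odd batch, and thirty embryos from each are ample for a choice between two sides.

None of these concerns survives as a credible threat to the question she is asking. I am confident that she should proceed as planned.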